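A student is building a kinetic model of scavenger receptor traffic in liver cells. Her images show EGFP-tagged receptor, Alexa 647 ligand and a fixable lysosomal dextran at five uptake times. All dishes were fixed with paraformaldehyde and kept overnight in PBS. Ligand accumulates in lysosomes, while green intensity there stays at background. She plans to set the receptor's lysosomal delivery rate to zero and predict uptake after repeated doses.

**Is zero justified?**

No. Acid dims EGFP, and fixation followed by neutral storage does not guarantee its recovery. Her model could omit real delivery.

**What should she do before fitting?**

She should expose duplicate dishes to 0.25 mg/mL saponin in neutral PBS (20 minutes, room temperature), then compare background-corrected green in dextran compartments against untreated dishes, imaged identically in neutral buffer.

**What would the outcome establish?**

Recovered fluorescence demonstrates delivery without proving that acidity hid it, a mechanism still thinly supported. Continued darkness calls for receptor immunostaining and lysosomal protease inhibitors before she accepts zero.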